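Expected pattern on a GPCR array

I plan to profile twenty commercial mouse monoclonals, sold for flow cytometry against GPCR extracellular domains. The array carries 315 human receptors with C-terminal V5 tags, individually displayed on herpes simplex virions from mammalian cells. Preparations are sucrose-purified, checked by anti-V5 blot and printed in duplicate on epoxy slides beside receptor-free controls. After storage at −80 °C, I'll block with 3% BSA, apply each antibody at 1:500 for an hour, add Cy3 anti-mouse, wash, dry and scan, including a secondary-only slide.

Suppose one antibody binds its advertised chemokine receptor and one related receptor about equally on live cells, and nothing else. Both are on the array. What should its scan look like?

The obvious expectation is two positive receptors, each appearing as a pair of bright spots. The virion envelope comes from mammalian cell membrane, so the receptors sit in a lipid bilayer with their extracellular domains facing outward and their C-terminal tags inside. An antibody that recognizes them on live cells should find essentially the same epitopes here.

What could undo this is the virion itself. Herpes simplex carries the glycoprotein pair gE/gI, which acts as an Fc receptor. If it captured the test antibody, every spot would light up, whichever GPCR it carried. However, gE/gI binds human and rabbit IgG well and has little or no affinity for mouse IgG, so it should not capture these monoclonals. The usual goat or donkey secondaries are also unlikely to give much background, and any direct binding would be visible on the secondary-only slide and the receptor-free spots.

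The two positives need not be equally bright, because signal also depends on how much receptor each preparation incorporated and how much material was printed. A difference between them would therefore not establish a binding preference.

The straightforward expectation holds. The scan should show clear duplicate Cy3 spots at the advertised chemokine receptor and at its relative, with the other 313 receptors and the receptor-free controls near background, and neither pair lighting up with secondary alone.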